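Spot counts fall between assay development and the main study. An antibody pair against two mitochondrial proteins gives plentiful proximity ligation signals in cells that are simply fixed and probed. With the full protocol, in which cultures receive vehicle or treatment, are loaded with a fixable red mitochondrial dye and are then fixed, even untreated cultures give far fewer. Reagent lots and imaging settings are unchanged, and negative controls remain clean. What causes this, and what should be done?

The likeliest cause is the mitochondrial dye, which even untreated cultures now receive. Count spots on dye-free coverslips, and load parallel ones only to show localisation and measure mitochondrial content. Loading every group alike may not cancel the loss, because uptake depends on membrane potential, which treatment can change. The details don't yet exclude the handling that comes with the dye, and clean negative controls cannot reveal lost sensitivity.

- The dye may be reducing the real signal. MitoTracker Red CM-H2XRos at 500 nM for 30 minutes can lower counts even with green detection, though the mechanism is unclear. Loading at 25 to 50 nM for 15 to 20 minutes may help, but needs checking against dye-free cells.
- The dye may be hiding the spots. With red or orange detection reagents, mitochondrial fluorescence enters the same channel and spots fail the counting threshold. Image a sample with dye alone at the assay settings. If tubules appear, use green detection or a spectrally separate dye.
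- The extra handling may be stressing the cells. Serum-free loading, cool washes and accumulated DMSO can all change mitochondria quickly. Use warm complete medium, minimise washes and keep total DMSO near or below 0.1%.
- Fixation may have changed with the dye protocol. Longer fixation, or an added methanol or acetone step, can cost epitopes. Restore the original fixation and permeabilisation exactly.

One run should separate these. From a single plating, compare cells fixed directly, cells given vehicle only, cells mock loaded without dye, and cells loaded with the current and a fourfold lower dye concentration. Fix them identically and use one reaction mix. The first condition in which counts fall identifies the step responsible. If even the directly fixed cells are low, look at confluence, fixative age and enzyme storage, because an unchanged lot can still deteriorate. Ordinary immunostaining with each antibody on parallel samples will show whether epitope recognition has suffered.

If you need count and location from the same cells, keep the dye only if the loss is small relative to your effect and similar in every condition. Otherwise, label mitochondria after amplification with a directly conjugated antibody against an unrelated mitochondrial protein, checked in the same way. Confirm that baseline counts have recovered before resuming, and don't pool data from the two protocols.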